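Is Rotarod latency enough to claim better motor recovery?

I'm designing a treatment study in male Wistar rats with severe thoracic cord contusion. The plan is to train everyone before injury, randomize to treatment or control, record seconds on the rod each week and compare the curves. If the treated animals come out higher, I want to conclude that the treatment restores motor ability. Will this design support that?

Most people would enter 0 s for every rat that doesn't stay on and compare the means. That can detect recovery over the first month, but it leaves a gap in your claim. As many as a third to a half of these rats may never grasp the rod after injury, and you would be scoring them exactly like rats that try and fall.

Deleting the zeros is no automatic cure. Non-graspers might be declining, in which case their zeros can dilute a real benefit. They might also be your most impaired animals, in which case deletion inflates recovery.

Settle the attempt criterion, retry limit and analysis rule now. Get a blinded observer to log forepaw grasp from every trial's video, apart from latency. Show non-attempts by group and week, run the comparison with and without their zeros, and say whether the answers agree.

Refusal is likely if non-graspers do well on a retry, or resemble successful rats in all of that week's locomotor, weight, pain and grip measures. With that evidence, start by trying persistent non-attempts as missing data. Without it, base your claim on the analysis that keeps the zeros.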